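**Removing conventional T cells after MAIT cell transfer**

When sorted mouse lung MAIT cells are transferred into Rag2−/−γC−/− hosts, expect conventional T cells to reach nearly a tenth of the graft within two weeks, even if they start below 1%. A clean sort alone therefore doesn't let you attribute an effect to MAIT cells.

Many MAIT cells express CD4 or CD8, so you might avoid depleting antibodies, expecting them to leave only double-negative cells. But a brief, early course of anti-CD4 plus anti-CD8 makes conventional T cells undetectable, and the established graft still contains CD4+, CD8+ and double-negative MAIT cells. Eventual MAIT frequency changes little. The subset proportions resemble those of wild-type mice, though this is only a rough comparison and doesn't exclude modest shifts.

Why these subsets are still present is unknown. Don't infer that they escape killing: MAIT cells make up nearly all the T cells with or without treatment, so percentages taken after expansion could hide a loss.

**What to do**

Use the antibody course. These amounts and timings work, but aren't established optima.

1. Expand MAIT cells in C57BL/6 donors by intranasal priming with the Salmonella vaccine strain BRD509 (10^6 CFU), and take lung cells seven days later.
2. Sort live CD45+ CD3+ MR1–5-OP-RU tetramer+ cells, and inject 10^5 intravenously per host.
3. Give 0.1 mg each of anti-CD4 (GK1.5) and anti-CD8 (53.762) intraperitoneally on day 2 after transfer and again on day 5 or 6, then stop.
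4. Start the experiment two weeks after transfer, when the graft has stabilised.

**What to check**

In a pilot, split one sort between treated and untreated hosts. At two weeks, confirm that treatment removes tetramer-negative T cells, and compare absolute counts of each MAIT subset. If CD4 or CD8 staining is missing, exclude masking by residual antibody before inferring cell loss.

Include hosts given antibody but no cells. The antibodies alone have no apparent effect on these hosts' weight loss or survival in Legionella lung infection, but other readouts need their own control.

**Limits**

Subset preservation isn't established during or just after dosing, with heavier or longer dosing, or in hosts with NK cells or intact lymphocyte compartments. Run the pilot with your own cells, hosts, regimen and sampling time.

If contaminants remain, improve the sort or depletion. If MAIT subsets fall, try adjusting the dosing, or report the altered graft. Otherwise proceed with the treated graft and analyse all three subsets, without assuming that it is double-negative.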